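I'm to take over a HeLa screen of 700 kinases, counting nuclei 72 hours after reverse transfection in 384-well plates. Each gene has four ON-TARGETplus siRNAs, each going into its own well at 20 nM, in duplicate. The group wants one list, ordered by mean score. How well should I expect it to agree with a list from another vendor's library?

I notice that I'm paying for four separate readings and keeping only their mean. Whenever reagents share an intended effect but each has side effects of its own, the quality of that mean depends heavily on how many different reagents go in. Repeats just reproduce the side effects. And a mixture might do the averaging for me, probably by diluting each member's peculiarities while all push on the same target.

Here the peculiarities are off-target silencing. So I expect duplicates that agree nicely, and a much weaker correlation with the other vendor, quite possibly below 0.4. Nor can I assume that separate wells improve it. With this product in HeLa, a pool can rank genes at least as reproducibly as the mean of its four members. I could spend 5,600 wells on a list that 1,400 would give me.

I'll propose mixing each gene's siRNAs at 5 nM apiece, running two independent replicates, normalizing within plates and averaging the two z scores. Some labs have done better with singles, so first I'll run a subset both ways, equally replicated, and correlate each with another vendor's averaged siRNAs. Unless singles clearly win when I bootstrap over genes, I'll keep the pools and spend the spare wells on new sequences against the top candidates.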